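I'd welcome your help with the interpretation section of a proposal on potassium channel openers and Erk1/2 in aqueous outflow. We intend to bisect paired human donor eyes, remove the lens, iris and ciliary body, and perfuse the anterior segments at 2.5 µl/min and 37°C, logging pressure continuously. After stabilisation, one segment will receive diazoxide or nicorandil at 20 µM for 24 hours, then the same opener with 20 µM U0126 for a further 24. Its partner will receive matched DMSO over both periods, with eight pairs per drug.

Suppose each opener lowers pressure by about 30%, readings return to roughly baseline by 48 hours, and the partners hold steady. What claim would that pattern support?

If your conclusion proved wrong despite steady partners, the likeliest place would be the second day, because the partners never receive U0126. The inhibitor might raise pressure independently and mask a continuing drug effect. However, going from 70% of baseline back to 100% at constant flow requires roughly a 43% rise in outflow resistance within a day. MEK inhibition can alter matrix turnover, but that tends to act slowly, and any reduction in trabecular contractility would lower resistance. An independent effect that large, which also happens to land on baseline, seems unlikely.

The partners also cannot reveal a fading response to the opener. That would require nearly complete loss of effect for two chemically different, continuously supplied drugs, just when U0126 arrives. This too seems unlikely, and your traces will show whether reversal follows the switch.

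You could reasonably claim that diazoxide and nicorandil increase outflow facility in human anterior segments by roughly 40%, and that U0126 reverses this, supporting a requirement for MEK–Erk1/2 signalling in sustaining the response. Saying that the openers activate Erk1/2 would need phospho-Erk measurements. A few U0126-only segments would test the remaining alternative directly, but I would expect your interpretation to hold.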